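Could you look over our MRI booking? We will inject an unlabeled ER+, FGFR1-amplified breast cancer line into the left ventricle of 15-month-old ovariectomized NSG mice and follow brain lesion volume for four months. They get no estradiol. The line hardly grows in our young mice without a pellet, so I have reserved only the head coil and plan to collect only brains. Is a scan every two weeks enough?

Add chest, abdomen and hindlimb imaging to those sessions. Old hosts can support ER+ metastases in both body and brain without estradiol, even after ovariectomy, so the hormone requirement you know from young mice may not carry over. Plan for extracranial tumors in most or all animals, which head scans would miss. Agree on humane endpoints for weight loss, labored breathing and lameness, and allow for mice reaching them before the final scan. Collect organs and bones for histology too. Evidence covers few lines, so try this schedule in a small aged group first.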